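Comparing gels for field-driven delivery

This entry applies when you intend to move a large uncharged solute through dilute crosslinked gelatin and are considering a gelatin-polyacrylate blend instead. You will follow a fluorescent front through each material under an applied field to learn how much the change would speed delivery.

1. Pick a neutral dextran near your solute's size. Large dextrans trail small ones in gelatin but lead them in the blend, so a small one can underestimate the improvement about threefold.
2. Run a small dextran alongside it, because labs report differing results and your gels need checking.
3. Use your delivery medium and at least three channels per gel, to get relevant values with error estimates.
4. Calculate (field-on velocity − field-off velocity)/field to correct for diffusion.
5. Keep each size's between-gel ratio separate unless they agree within error, and select your gel by the solute-sized one.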